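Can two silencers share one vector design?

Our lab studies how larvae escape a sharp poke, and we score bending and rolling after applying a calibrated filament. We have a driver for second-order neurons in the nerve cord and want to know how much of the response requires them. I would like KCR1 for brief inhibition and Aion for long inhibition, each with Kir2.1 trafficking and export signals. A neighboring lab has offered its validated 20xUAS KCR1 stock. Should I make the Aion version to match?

Inhibitory opsins differ in how much expression neurons tolerate before behavior changes in the dark. Matching vectors therefore won't guarantee comparable animals. Accept the KCR1 stock, since 20xUAS is its established level and 5xUAS is untested. Make Aion at 5xUAS, for instance in pUAST-attB. With your signals, that can be enough to silence, whereas 20xUAS can weaken escape before illumination. You could still get a convincing light response from such larvae, but it would understate the neurons' importance.

No general threshold is known, and the Aion evidence covers a single cell type. For each line, poke unlit, retinal-fed experimental larvae alongside driver-only and effector-only controls. If escape is abnormal, first shield them from room and microscope light. Reset Aion with 595 nm light and try again. Lower expression if the abnormality survives this.

Once the baselines agree, confirm inhibition and recovery. For Aion, try about 5 seconds at 460 nm and 8 mW/cm², test, then close it and test again. Keep the lowest tested expression that passes all three checks.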